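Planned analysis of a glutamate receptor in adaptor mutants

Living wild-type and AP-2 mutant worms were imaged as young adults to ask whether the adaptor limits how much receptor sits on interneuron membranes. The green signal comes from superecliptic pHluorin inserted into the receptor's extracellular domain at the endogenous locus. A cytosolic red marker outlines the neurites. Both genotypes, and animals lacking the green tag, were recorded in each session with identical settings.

Brightness becomes a poor guide to surface abundance when a continuously secreted fluorescent nanobody follows receptor into the cell and builds up there. Blocking uptake can then remove the main source of light. Our fluorophore is an extracellular pHluorin fused to the receptor, which is bright at the surface and nearly dark in acidic compartments. No nanobody is accumulating, so we will use the ordinary interpretation that more neurite fluorescence means more surface receptor.

1. We will code the files to conceal genotype. Stacks with movement, saturated pixels or incomplete coverage of the neurite will be excluded before decoding.

2. We will trace the same anatomical segment in each animal using the red channel, so that green brightness cannot influence selection. Cell bodies will be omitted, as is usual with this tag, because receptor in the near-neutral endoplasmic reticulum can fluoresce.

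3. We will subtract local background from each trace and correct for remaining autofluorescence using the animals without the green tag from that session.

4. We will divide summed green intensity by segment length to obtain the primary outcome, fluorescence per micron. Cluster density and intensity will be secondary outcomes, measured with one threshold rule throughout.

5. We will reduce the measurements to one value per animal for each outcome and fit a linear model with genotype and imaging session as factors. The report will show every animal, along with the genotype difference and its 95% confidence interval.

6. We will interpret an increase in the mutant as more surface receptor, consistent with reduced removal from the membrane. A decrease will be reported as less surface receptor. If the interval spans zero, we will state the range of changes that remains compatible with the data.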